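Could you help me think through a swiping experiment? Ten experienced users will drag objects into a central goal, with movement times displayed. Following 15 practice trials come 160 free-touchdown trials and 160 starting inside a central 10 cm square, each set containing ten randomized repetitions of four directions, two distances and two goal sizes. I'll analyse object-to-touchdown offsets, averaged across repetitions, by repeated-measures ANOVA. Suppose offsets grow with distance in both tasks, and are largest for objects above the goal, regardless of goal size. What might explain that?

A swipe that starts away from the object still has to cover the object-to-goal displacement, so users can choose where to place that stroke. Landing short saves outward travel, which is rewarded when movement times are displayed, and the available saving grows with distance. In the square task, the boundary also forces larger offsets as objects lie further beyond it.

Reaching above the goal generally means extending the arm further from the body, so stopping short saves most effort there. Goal size mainly governs the precision needed at the end of the drag and need not affect touchdown.

Could practice or fatigue produce the pattern? Distances and directions are randomized within each set, so general drift affects them all alike. A brief phase would need very large, direction-specific effects to dominate ten repetitions, which is unlikely in experienced users after practice.

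The likeliest explanation is that users economize on reaching, shifting the swipe towards a comfortable position most when the object is distant or awkward, with the square adding a geometric constraint.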